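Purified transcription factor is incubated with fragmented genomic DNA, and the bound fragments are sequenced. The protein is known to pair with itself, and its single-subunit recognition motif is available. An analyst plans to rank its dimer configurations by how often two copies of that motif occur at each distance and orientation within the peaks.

**What does this ranking assume?** It assumes that both subunits keep their usual base preferences. When half-sites nearly touch, one may change completely, so the true leader could rank last.

**How can that configuration be recovered?** Select long random DNA with the intact protein by high-throughput SELEX. Derive matrices spanning entire sites without imposing the monomer motif, and test their enrichment in peaks over shuffled peaks.

**Why is enrichment insufficient?** The ordinary half alone could produce it. Replace the other half's informative bases in the matrix, scan again, and require a steep loss of hits.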